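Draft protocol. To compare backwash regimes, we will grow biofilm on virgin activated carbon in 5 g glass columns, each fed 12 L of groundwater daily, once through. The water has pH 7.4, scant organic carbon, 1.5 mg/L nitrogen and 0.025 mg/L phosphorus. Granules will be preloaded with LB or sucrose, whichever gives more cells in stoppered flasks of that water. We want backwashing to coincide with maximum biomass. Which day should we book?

Comments. The date depends on the preload, which you are choosing under leaner conditions than you will use. Cells given fuel without enough building materials can look incapable of growth. Isolated mouse muscle, for instance, shows no detectable rise in protein synthesis when stretched in simple buffer, yet responds in complete medium, possibly because it is better nourished.

Your stoppered flask is the lean bath. Its minerals will probably run out with most of the sugar uneaten, so you would select LB and backwash a needlessly thin film.

The columns keep receiving minerals, and it is the accumulated amount that counts. With enough delivered, adsorbed sucrose can give about five times the attached cells of LB. Revise as follows.

1. Replace the flask screen with a budget. Eight days bring about 19 L per gram, containing 29 mg nitrogen and 0.48 mg phosphorus. Approximate needs are 1.2 and 0.26 mg.
2. Load 24 mg sucrose per dry gram over 24 hours, then rinse briefly.
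3. Include an unloaded column, and extract all samples identically.
4. Book backwashing near day eight, the approximate and temporary peak.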